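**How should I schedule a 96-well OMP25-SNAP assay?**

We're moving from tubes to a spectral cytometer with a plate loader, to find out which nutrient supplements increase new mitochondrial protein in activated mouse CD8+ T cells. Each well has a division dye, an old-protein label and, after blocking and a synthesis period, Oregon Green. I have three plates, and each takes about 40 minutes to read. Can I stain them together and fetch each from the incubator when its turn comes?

**Best answer**

The usual routine is to stain everything, rest it warm to release free dye, and work through the queue, but in these cells that wait is a degradation chase. Autophagy starts lowering the green signal within 30 to 60 minutes, and a separate dim population is present by about two hours. A supplement that merely slows clearance could score as boosting synthesis. Giving every well an identical wait won't fix this, since cells lose label at different rates.

Stagger the plates and do the following for each.

1. Distribute tag-negative and freshly blocked wells across the layout.
2. Apply 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C, timed to end when the instrument is free.
3. Go straight into two or three cold washes, each with a five-minute spin at 4°C. Split off cells for step 5.
4. **Read right away, with no warm rest.** This matters most. Use a cooled loader, or run small batches from ice.
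5. Immediately give the reserved cells 20 nM bafilomycin A or vehicle and incubate at 37°C. Sample at 30, 60 and 120 minutes, keeping batches small enough to meet those times. Add wells with 1 µM CCCP for two hours to confirm that you can detect loss.
6. Gate on generation and old label, since cells with little old label fade fastest. Compute S(t) = subset median − time-matched tag-negative median.
7. Rank supplements by S(0), and list retention, S(t)/S(0), separately. Dimming that develops during the chase and lessens with bafilomycin indicates clearance. Don't count on full protection.

If the first reading barely exceeds your controls, try extra washes or less dye. As a last resort, use the briefest warm rest that clears background and verify similar retention across subsets.

Even S(0) reflects some earlier turnover. Chilling is also a reasoned safeguard without formal validation, so compare identical wells at the start and end of a run.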